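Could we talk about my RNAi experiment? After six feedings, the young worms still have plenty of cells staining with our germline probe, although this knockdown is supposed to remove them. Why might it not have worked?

The likeliest explanation is incomplete knockdown, though that depends on the gene and probe. Assuming these are planarians, I'd check the following in order:

1. They received too little intact dsRNA. Young worms eat unevenly, so color the food and keep only those that eat. Check the dsRNA on a gel and confirm the template's identity. A reasonable starting dose is 0.1 to 0.5 µg per µL of food every three to four days.
2. You looked too early. Existing germ cells can outlast the transcript, so try another three or four feedings and fix animals two and four weeks later.
3. The probe labels cells that survive this knockdown. Both germinal histone H4 and vasa also label neoblasts, and some knockdowns spare early germ cells. In newly hatched sexual S. mediterranea, nanos also labels ventral cells beside the brain that lack piwi-1 and are probably somatic. That may not hold at your worms' age, so if nanos signal remains there, co-stain for piwi-1 and count double-positive cells. Check that germ cell loss is expected for your marker, strain and stage.
4. The staining is background. Look for the same pattern with a sense probe or no probe.

The quickest discriminator is qPCR for the target against control RNAi animals, using primers outside the dsRNA region so that ingested RNA doesn't mislead you. Little reduction points to delivery, so try injection or a second, nonoverlapping fragment. A strong reduction points to timing or the marker. Either way, count cells against size-matched controls, since a halved population can still look like plenty.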